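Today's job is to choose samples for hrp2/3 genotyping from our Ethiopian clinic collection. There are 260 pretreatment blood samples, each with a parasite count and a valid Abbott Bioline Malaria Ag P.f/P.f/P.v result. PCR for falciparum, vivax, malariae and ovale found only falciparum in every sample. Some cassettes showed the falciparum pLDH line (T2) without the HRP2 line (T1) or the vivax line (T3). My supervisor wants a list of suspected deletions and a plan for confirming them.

A T2-only result appears when the strip captures pLDH but detects no HRP2. Falciparum lacking HRP2 can do that. So can malariae and ovale, for which it seems to be the usual pattern on this kit. In untyped patients from places with those species, I would record it as malaria of unresolved species. Laboratories report mixed results on that cross-reaction, so it needs checking against local PCR.

Here I already have that information for every sample. The PCR covered all four species and found falciparum alone, so there is no malariae or ovale to explain the band. I can read these results in the ordinary way, as falciparum with a suspected deletion.

1. I'll match each cassette record to its sample and keep all 260 in the falciparum denominator.

2. I'll list every T2-positive, T1-negative sample as a suspect and divide that count by 260 for the suspected proportion.

3. I'll review the parasite counts, since low antigen levels can leave T1 blank even with intact genes. Any samples negative on both falciparum lines will go on a separate list for follow-up.

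4. I'll run hrp2 and hrp3 PCR on the suspects, alongside gene-positive, known deleted and no-template controls.

5. Before calling a gene absent, I'll require single-copy falciparum genes to amplify from the same extract, and I'll repeat the negative reaction. Poor DNA will be recorded as indeterminate.

6. I'll include some T1-positive samples, because HRP3 can produce that line even when hrp2 is missing.

7. I'll report suspected and confirmed deletions separately, distinguishing loss of hrp2, hrp3 or both, and state that the figures describe this collection.

No further species testing or adjustment of the totals is needed. My supervisor can have the list this afternoon.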